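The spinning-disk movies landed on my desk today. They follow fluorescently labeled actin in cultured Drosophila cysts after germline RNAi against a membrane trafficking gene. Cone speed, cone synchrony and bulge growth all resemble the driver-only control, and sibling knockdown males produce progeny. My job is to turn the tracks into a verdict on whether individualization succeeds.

What does the reporter actually show me? It locates actin, and cones can complete their journey without sealing a membrane around each spermatid. Better tracking cannot fix that. Progeny do not settle it either, since the working cysts could cover for complete failure in something like half the total. That warning rests on little evidence, but I can test it in these flies.

I need transmission electron micrographs of testis cross-sections from several knockdown and driver-only males aged two to four days. Shared cytoplasm is normal early on, so I will restrict scoring to central cysts whose major mitochondrial derivatives are electron-dense. The control will tell me how often that rule catches a cyst too soon.

My spreadsheet gets two columns. One records whether each axoneme and its derivatives sit within their own membrane. The other records excess cytoplasm, including fingers on properly wrapped cells. Both defective fractions, calculated per male, must match controls within a tolerance I set now. Until then, my verdict covers only fertility and cone movement.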